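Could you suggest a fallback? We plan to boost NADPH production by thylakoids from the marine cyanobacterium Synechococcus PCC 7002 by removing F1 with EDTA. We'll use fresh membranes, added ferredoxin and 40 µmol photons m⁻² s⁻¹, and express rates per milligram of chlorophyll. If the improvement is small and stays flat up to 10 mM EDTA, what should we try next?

Before making the treatment harsher, consider that it has to detach one exposed structure while leaving others working. Processing tends to break fragile associations first, and a robust reference won't reveal the damage. Filtered baculovirus concentrates, for instance, still deliver genes to cultured cells but deliver much less protein, probably because it leaks from their damaged envelopes.

Your robust reference is chlorophyll, and your vulnerable components are the phycobilisomes, antennae that contain none. Losing them in weak light would make successful uncoupling look ineffective. In Synechocystis, EDTA removes them alongside F1, holding the gain to about a third, whereas stripping and replacing them roughly doubles output. I suspect this in your strain, but it needs checking.

Blot the membranes for phycobiliproteins and F1. Keep the 10 mM treatment, wash into 10 mM MgCl₂, and incubate both stripped and untreated membranes with purified phycobilisomes for 20 minutes in darkness before pelleting. Begin near 18 µg phycocyanin per 5 µg chlorophyll and work upward. If I'm right, the stripped sample should approach the reconstituted control uncoupled with 5 µM FCCP.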